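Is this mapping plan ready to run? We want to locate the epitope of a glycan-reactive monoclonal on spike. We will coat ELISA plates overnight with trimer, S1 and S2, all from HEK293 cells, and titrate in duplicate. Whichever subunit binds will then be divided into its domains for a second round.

Best answer: Most people would ask about mismatched expression hosts, but your proteins all come from one cell line. What I would question is letting a large piece decide whether its parts get tested. A site can go undetected in one fragment and show up in a shorter one, possibly because the boundaries alter exposure or sugar processing. Neither explanation is established.

Here, a blank S1 would eliminate both the N-terminal domain (NTD) and the receptor-binding domain (RBD), and you could lose the right answer in round one.

An antibody can miss S1 yet bind NTD as strongly as trimer, even with a shared host. Few examples are known, but buy NTD and RBD now and run all five antigens together. Treat any positive domain as a lead. Remove each of its N-linked sites individually, complex-type sites included, and compare titrations with wild type. Then repeat the knockouts that reduce binding, singly and together, in the intact soluble trimer before naming the epitope.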